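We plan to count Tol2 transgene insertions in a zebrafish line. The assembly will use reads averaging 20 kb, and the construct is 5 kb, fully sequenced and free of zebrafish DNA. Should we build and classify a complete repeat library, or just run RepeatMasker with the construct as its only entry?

Collapse of identical copies is the obvious concern, but your reads can span an insertion and both flanks.

You would also be identifying hits through a reference, which misleads when the reference carries a guessed classification that every match inherits. That is how Repbase's zebrafish Mutator entries, which lack transposase support, yield thousands of hits without one confirmed copy. Such families need their catalytic domains checked before counting.

Your search involves no inferred classification, because the reference is the very molecule you put into the fish. Classifying other repeats would add nothing. Run RepeatMasker with the construct, join the pieces of each insertion, and count the loci that contain your cargo.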